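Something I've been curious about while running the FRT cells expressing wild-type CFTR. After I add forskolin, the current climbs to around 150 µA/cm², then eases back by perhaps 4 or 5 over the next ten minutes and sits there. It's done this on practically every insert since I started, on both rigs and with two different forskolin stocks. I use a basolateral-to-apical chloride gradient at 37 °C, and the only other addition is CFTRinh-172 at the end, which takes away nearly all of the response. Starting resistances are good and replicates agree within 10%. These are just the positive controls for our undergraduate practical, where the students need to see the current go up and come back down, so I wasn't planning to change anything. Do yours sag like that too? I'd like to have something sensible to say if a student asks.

A small sag like that is normal for FRT cells expressing wild-type CFTR, and I wouldn't change anything. Losing 4 or 5 µA/cm² out of 150 is only about 3%, and a steady plateau, good resistances, close replicates and nearly complete block by CFTRinh-172 are just what you want from a positive control.

The likely contributors are cAMP settling slightly after its initial peak as phosphodiesterases catch up, and a small fall in driving force as chloride redistributes once the channels open. The trace alone won't separate them, and for the practical it doesn't need to.

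If a student asks, you could say: "Forskolin raises cAMP, which switches CFTR on. The current overshoots a little, then settles as the cell's signalling and chloride levels reach a new balance. We know the plateau is still CFTR because the inhibitor takes it away."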